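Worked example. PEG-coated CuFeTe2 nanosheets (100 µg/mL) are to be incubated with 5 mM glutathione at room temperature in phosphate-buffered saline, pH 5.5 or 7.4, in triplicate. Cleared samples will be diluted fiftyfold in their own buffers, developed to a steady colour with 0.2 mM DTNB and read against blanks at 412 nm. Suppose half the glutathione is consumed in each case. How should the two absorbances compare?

Consuming half the glutathione leaves 2.5 mM, which becomes 50 µM after dilution. DTNB at 0.2 mM is in fourfold excess, and each remaining thiol releases one molecule of yellow TNB. With an extinction coefficient of about 14,000 M⁻¹ cm⁻¹, the expected absorbance in a 1 cm cell is about 0.70.

The samples are read at different pH values, so could acid bleach the product enough to imitate extra consumption? The colour comes from the TNB thiolate, whose thiol has a pKa of roughly 4.5. At pH 7.4 it is essentially all ionised. At pH 5.5, one unit above the pKa, about 90% is still ionised. Losing half the colour would require a pH near 4.5. The reaction with DTNB is also slower at pH 5.5, but developing to a steady colour takes care of that.

Protonation therefore costs roughly a tenth of the signal. Even against a pH 7.4 standard, this would only make 50% consumption look like about 55%, so it could not produce a large apparent acid enhancement. Expressing each reading relative to nanosheet-free glutathione in the same buffer cancels the offset.

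The two absorbances should be close, roughly 0.70 at pH 7.4 and 0.64 at pH 5.5, each being half the value for unconsumed glutathione at that pH.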